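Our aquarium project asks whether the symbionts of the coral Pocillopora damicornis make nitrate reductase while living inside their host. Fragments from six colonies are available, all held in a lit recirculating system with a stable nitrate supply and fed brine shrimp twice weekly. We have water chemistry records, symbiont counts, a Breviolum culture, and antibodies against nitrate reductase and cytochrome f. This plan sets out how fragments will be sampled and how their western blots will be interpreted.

The primary outcome will be the change in nitrate reductase (NR) three hours after nitrogen-depleted corals receive nitrate. Sampling straight from the tank could mislead us, because symbionts with a steady supply may use nitrate while showing no band.

1. We will save tank samples, stop feeding for two weeks, and hold the remaining fragments in nitrogen-depleted seawater for 24 hours.
2. Fragments from every colony will then receive 50 μM nitrate in the light, without ammonium, which suppresses induction. Matched fragments will remain unenriched. These can also give a band, so they will not count as negative controls.
3. We will sample at zero, three and six hours, expecting a weak signal at three that fades by six. Symbionts will be isolated and extracted promptly, because the protein is lost within hours of nitrate removal.
4. For a positive control, Breviolum will spend four days without nitrogen, then receive 500 μM nitrate under about 150 μmol photons per square metre per second, with harvests at three and six hours. Every blot will carry induced extract and purified plant NR.
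5. We will divide the background-corrected band near 110 kDa by cytochrome f near 32 kDa and compare times and treatments within colonies. Peptide competition will check band identity.
6. If purified NR is blank, we will troubleshoot the blot. If it works but induced cells are blank, we will examine induction, extraction and antibody recognition. With all controls working, a blank tank sample will be read as probable low abundance.

Transcripts will not be used to verify induction, since they often stay flat as the protein changes. Conclusions about assimilation will require activity or isotope measurements.

Evidence in corals is thin, and enrichment may not raise the signal above that in unenriched seawater. We will pilot the schedule on spare fragments and report that the dose far exceeds reef concentrations.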